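A fluorinated calcium binder is meant to report, through its magnetic resonance peaks, how much calcium enters red blood cells. Counting the two familiar peaks gives too little, because another calcium-carrying form, probably protein-bound, has a signal too broad to see at room temperature.

Actin stains have a comparable gap. Some that work well in animal cells hardly label the archaeon Lokiarchaeum, probably because its actin differs, although another probe shows that the protein is there. In each case, success with a familiar form says little about its variants.

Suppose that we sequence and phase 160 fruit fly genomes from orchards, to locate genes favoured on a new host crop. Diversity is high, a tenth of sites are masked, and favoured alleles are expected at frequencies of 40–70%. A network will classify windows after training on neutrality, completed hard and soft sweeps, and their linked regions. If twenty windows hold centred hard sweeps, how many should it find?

The network learns one state of its target and will be used on another, which may lack the pattern that it relies on. Completed sweeps correspond to the visible peaks and animal actin, and partial sweeps to the hidden peak and archaeal actin. We should suspect an undercount.

The size and destination of the loss must come from simulation. For mosquito-like populations, detection can be as low as a fifth, which here would mean four windows. Most partial hard sweeps are then called linked and few soft, probably because they resemble the recombined edges of completed sweeps. We would search next door for genes already in hand. Results are mixed across laboratories, and for these flies this remains a suspicion.

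To settle it, simulate under the flies' inferred history and mask. Add partial hard, partial soft and a linked class for each, drawing final frequencies uniformly from 0.20 to 0.99, with about 2,000 examples per class. Test the five-class and nine-class networks on the same held-out set, keeping each sweep type and position separate. Adopt the larger model if it recovers most partial hard sweeps while holding its accuracy on the original classes.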